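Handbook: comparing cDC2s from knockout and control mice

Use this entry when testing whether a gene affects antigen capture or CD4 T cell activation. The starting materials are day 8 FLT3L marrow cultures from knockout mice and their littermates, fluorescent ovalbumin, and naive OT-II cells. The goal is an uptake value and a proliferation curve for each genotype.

1. Stain on ice, including CD115, CX3CR1 and CD83, because CD115 is easily lost.
2. Find live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets, but keep gating. Around half may be DC-lineage precursors with high uptake and weak priming, so a mutation that changes their abundance can mimic altered cDC2 function.
3. **Define cDC2s as CD115− CX3CR1−**, using fluorescence-minus-one controls. This removes the double-positive precursors, which you should collect for comparison.
4. Separate CD83+ mature from CD83− immature cDC2s so that genotypes are compared at matching maturity.
5. Measure each subset's uptake after one hour at 37°C and 4°C. The cold sample shows surface binding.
6. To test priming per cell, pulse cultures with ovalbumin (100 µg/mL, 30 minutes), wash and sort. Culture graded numbers with 25,000 naive OT-II cells for three to five days. Monitor viability, because precursor death may weaken responses.
7. Tabulate subset frequencies for every mouse. The expected proportions derive from one laboratory and may not fit your line.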